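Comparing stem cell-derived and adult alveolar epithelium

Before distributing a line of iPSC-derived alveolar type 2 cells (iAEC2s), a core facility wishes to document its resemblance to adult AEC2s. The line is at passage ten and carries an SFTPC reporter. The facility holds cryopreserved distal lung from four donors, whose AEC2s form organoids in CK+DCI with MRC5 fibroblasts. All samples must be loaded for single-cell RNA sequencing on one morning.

Match medium, confluence and capture day, but keep the iAEC2s feeder-free. Sharing feeders understates resemblance, because MRC5 cells diminish iAEC2 SFTPC and induce a KRT17-positive transitional subset within a week. Sharing a start date leaves the faster iAEC2s in culture too long.

1. At 21 days before loading, combine 5,000 primary AEC2s and 50,000 fibroblasts per 24-well insert in 100 µL of 1:1 Matrigel and medium. Leave them unpassaged.
2. At seven days before loading, seed iAEC2s alone, at 400 cells/µL in droplets and 10,000 per insert.
3. Replace CK+DCI every second day, with 500 µL under each insert.
4. On the final morning, also isolate uncultured AEC2s from the same donors. Sort live cells, taking EPCAM-positive cells from cocultures, without gating on the reporter.
5. Calculate Pearson correlations over about 3,000 variable genes, and score maturation within cell cycle phases.

Remaining differences may reflect feeders and duration as well as origin. The timings are approximate, and the fibroblast effect is known from only one culture system. Pilot local growth rates, and measure SFTPC and KRT17 after a week of coculture.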